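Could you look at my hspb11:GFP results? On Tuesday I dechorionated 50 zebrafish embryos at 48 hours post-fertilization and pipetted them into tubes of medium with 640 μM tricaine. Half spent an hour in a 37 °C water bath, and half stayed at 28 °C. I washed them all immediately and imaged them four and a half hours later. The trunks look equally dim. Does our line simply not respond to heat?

Your line may be fine. Warming apparently induces this reporter by driving muscle activity, so tricaine during that hour blocks it even if you wash promptly. Repeat both temperatures with and without tricaine, using 20–30 embryos per group and giving them room to wriggle. Anesthetize the drug-free groups only at the microscope, 4–5 hours afterward. Divide each heated mean by its matching unheated mean. The evidence for this mechanism is limited, but a ratio above one that drops to about one with tricaine would identify the anesthetic as your problem.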